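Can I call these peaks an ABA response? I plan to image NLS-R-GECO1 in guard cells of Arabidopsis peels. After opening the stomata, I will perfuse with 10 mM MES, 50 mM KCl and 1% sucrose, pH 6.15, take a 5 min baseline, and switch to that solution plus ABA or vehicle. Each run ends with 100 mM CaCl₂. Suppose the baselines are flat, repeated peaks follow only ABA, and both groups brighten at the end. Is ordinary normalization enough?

Best answer: Yes, and you could credit those peaks to ABA.

There is a version of this experiment in which that reading is unsafe. When Arabidopsis peels are perfused with opening buffer containing 20 µM CaCl₂, their guard cell nuclei show Ca²⁺ fluctuations before any hormone arrives. That activity depends on the added calcium, and it both disturbs the baseline and confuses the origin of later peaks.

Your perfusion solution consists of MES, KCl and sucrose. It has no added calcium either to set off such activity or to let it continue. The 100 mM CaCl₂ comes after the measurement is over, so it cannot affect the earlier frames.

In the outcome you describe, the quiet vehicle traces show that switching solutions does not explain the peaks, and the final brightening shows that the sensor works in those quiet cells. Average each nucleus over its 5 min baseline to get F₀, plot (F − F₀)/F₀, and report the peaks as a nuclear Ca²⁺ response to ABA.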